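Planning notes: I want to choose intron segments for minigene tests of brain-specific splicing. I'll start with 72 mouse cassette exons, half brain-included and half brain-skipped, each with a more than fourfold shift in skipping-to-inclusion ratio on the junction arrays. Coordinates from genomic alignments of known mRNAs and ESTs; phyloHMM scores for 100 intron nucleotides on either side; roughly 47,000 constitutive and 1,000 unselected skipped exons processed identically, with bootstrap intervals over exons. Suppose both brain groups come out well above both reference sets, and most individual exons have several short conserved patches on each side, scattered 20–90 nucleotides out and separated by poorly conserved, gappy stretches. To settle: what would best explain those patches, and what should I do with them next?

Short conserved blocks among gappy stretches suggest that selection preserves particular sites while tolerating changes in the sequence and spacing between them. The excess over both identically processed reference sets ties this constraint to regulated exons, beyond what splicing or exon skipping generally requires.

One alternative is that unannotated splice sites make some of the supposed intron protein-coding. An exon extension, however, should be conserved continuously from the known exon boundary to an alternative splice site, with an open reading frame, gaps in multiples of three and changes concentrated at third codon positions. Separate patches on both sides, interrupted by poorly conserved gaps, fit that badly. Explaining the result would also require hidden extensions on both sides of most of the 72 exons, all missed by mRNAs and ESTs. An occasional case is possible, but it would not alter the overall reading.

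Core splicing signals could also contribute, since upstream patches about 20–40 nucleotides out may contain the branch point or part of the polypyrimidine tract. Constitutive exons have these too, and they cannot explain the downstream patches. They mainly matter when choosing mutations, because destroying one would reduce inclusion in any cell type.

The patches are best explained as intronic splicing regulatory elements, probably mostly binding sites for factors such as Nova, Rbfox and PTBP proteins, and they are good grounds for proceeding to minigenes. Choose several exons from each brain group and clone each with its native splice sites and roughly 150–300 nucleotides of each flank, retaining all patches. Confirm by RT-PCR that the reporter reproduces the difference between neuronal and non-neuronal cells. Then make length-preserving substitutions in the patches, singly and in combination to expose redundancy, sparing core splice signals and using spacer substitutions as controls. Patches whose mutation changes the cell-type difference are the ones to pursue.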